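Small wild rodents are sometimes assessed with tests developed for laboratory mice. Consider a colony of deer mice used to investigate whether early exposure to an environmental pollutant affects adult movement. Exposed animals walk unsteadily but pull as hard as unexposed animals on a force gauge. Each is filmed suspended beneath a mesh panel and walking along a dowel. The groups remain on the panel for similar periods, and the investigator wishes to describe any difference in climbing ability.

An animal with adequate strength can stay suspended simply by clinging, so time to fall may reveal little about coordination. How much support it gives up can be more telling. Competent climbers sometimes hang from the forefeet alone, whereas unsteady ones tend to keep the hindfeet fixed and halt for a few seconds. A scheme that calls every detachment a fault may therefore assign the worst marks to the ablest animals.

An observer unaware of exposure should keep three separate records. The first counts hindfoot releases during which the forefeet hold, with higher values provisionally favourable. The second gives the number and total duration of motionless spells, with higher values unfavourable. A minimum near one second is a sensible starting point, as a three-second rule may exclude many. The third lists evident misgrasps and losses of grip that cause a fall. When hanging times vary, each measure is divided by time suspended.

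This interpretation derives from a single laboratory mouse model and needs checking in another species. Within each exposure group, releases should show a negative Spearman correlation with dowel slips. Fatigue or reduced exploration can also produce few releases and frequent halts.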